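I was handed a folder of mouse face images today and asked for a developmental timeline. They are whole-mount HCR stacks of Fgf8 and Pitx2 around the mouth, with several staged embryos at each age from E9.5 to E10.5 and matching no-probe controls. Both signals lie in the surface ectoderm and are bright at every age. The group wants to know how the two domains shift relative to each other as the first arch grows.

Reading timing straight from whole mounts is routine, but it can date faint transcripts in dense facial mesenchyme too late. For that kind of onset call, I would need fresh-frozen sections, however much probe was used or however good other tissues looked.

Here, though, both transcripts are strong, superficial, and present throughout. Nothing depends on an empty patch of mesenchyme, and intact embryos preserve the geometry I need. I will keep these stacks, threshold against the controls, outline both domains, and plot their positions and overlap by stage.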